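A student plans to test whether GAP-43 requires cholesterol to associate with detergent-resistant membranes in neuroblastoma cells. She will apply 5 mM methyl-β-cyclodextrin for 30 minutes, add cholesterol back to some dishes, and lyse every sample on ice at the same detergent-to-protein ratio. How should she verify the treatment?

Uneven solubilisation is the familiar concern, but temperature and detergent ratio are matched. The weaker point is assigning everything a reagent abolishes to one molecule, which overcounts whenever a second contributor is affected. Likewise, an unlabelled competitor can strip some nonspecific binding of a peptide-bearing antibody fragment, making receptor binding seem larger.

Here, extraction of other lipids would pass for a cholesterol requirement. Mild cyclodextrin can release proteins from these membranes as phosphatidylcholine and sphingolipid shares decline, with bulk cholesterol seemingly constant. Add-back can still reverse the shift, perhaps by compensating, so rescue does not reveal what left.

Because published results are mixed, she should check her own cells. She should pellet detergent-free membranes from vehicle, treated, add-back and recovery dishes at 100,000 × g for an hour, then quantify all three classes per milligram of protein. Cholesterol loss is a supported cause if it is the only loss and add-back restores both cholesterol and flotation to baseline.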